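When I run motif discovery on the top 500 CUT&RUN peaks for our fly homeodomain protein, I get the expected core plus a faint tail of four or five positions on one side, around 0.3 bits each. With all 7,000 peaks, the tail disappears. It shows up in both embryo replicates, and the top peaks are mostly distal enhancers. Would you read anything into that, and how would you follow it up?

Yes, I would take it seriously. My best bet is a partner's partial site or an extended preference used at the strongest peaks, diluted when you add thousands of weaker or indirect ones. For a Hox protein, Exd with Hth is the obvious candidate. The main alternative is enhancer base composition, which would also reproduce across replicates.

First, align sites on the oriented core with 15 bp either side and plot flank composition in bins of peak rank, without rerunning discovery. Compare with cores in unbound, accessible distal regions of similar GC content, and check that repeats are not supplying the tail. Composition should give a diffuse bias shared by the controls, while a real preference holds fixed positions. Also split the top sites by tail match, since 0.3 bits could hide a strong motif in a minority, and run that subset's motif through Tomtom.

If it survives, look at published in vitro data for your protein, then gel-shift three or four sites with native and mutated tails, with and without any candidate partner. An effect with your protein alone indicates intrinsic preference, possibly for DNA shape, while one requiring the partner indicates a composite site. If your protein alone gives a slower, tail-dependent band, check for a homodimer by mixing two tag sizes, since a tightly packed second copy might read bases unlike the core. A tail-only mutation in an enhancer reporter, compared with wild type at the same landing site, will tell you whether it matters in embryos.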